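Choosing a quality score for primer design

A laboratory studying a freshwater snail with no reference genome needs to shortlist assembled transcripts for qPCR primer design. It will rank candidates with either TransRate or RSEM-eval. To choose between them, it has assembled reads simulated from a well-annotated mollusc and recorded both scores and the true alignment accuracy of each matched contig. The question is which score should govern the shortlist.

Adopting whichever tool has the higher overall correlation may select the poorer judge of the actual candidates. Redundant contigs can surrender their reads to longer contigs containing them, and so receive bottom scores however accurate they are. They would seldom reach a shortlist, yet they can dominate the benchmark.

Begin by locating the bottom band in plots of score against accuracy. Mark minimum TransRate scores and, provisionally, non-positive RSEM-eval impact scores. Establish that the accurate marked contigs are contained in others and have hardly any assigned reads.

Next, compute each tool's Spearman correlation twice, first over all matched contigs and then over those that neither tool marked. Record both analyses, including marking rules, counts and paired bootstrap intervals for the differences. The second is insufficient by itself because the tested scores define its membership.

When both favour one tool, use it for the shortlist. When they conflict, the benchmark supplies no overall winner. The laboratory should document that the choice turns on bottom-scored contigs, and can cautiously favour candidates that both tools rate well.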